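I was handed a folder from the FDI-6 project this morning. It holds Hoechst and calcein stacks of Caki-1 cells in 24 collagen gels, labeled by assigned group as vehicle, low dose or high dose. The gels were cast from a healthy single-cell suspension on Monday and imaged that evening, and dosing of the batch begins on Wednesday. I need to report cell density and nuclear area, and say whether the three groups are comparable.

Can I treat each nucleus as one cell here? That assumption can fail after exposure to a drug like FDI-6, when some cells lose their Hoechst signal and others contain several fragments. For images like those, I would outline whole cells and record nuclear condition as an outcome.

These stacks were taken on Monday, though, before any compound was added. The dose labels only describe the allocation. All 24 gels contained healthy, untreated cells, so no drug effect could have hidden or broken their nuclei. Ordinary nuclear segmentation will do.

I'll subtract background from the Hoechst channel, threshold it, separate touching nuclei with a watershed, and remove specks too small to be nuclei. I'll use the same settings and edge rule throughout, and glance at overlays near the top and bottom of a few stacks as I always do. Dividing each count by the imaged volume gives density. Then I'll plot density and median nuclear area for each gel by group, and see whether any group differences stand out from the variation between gels.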